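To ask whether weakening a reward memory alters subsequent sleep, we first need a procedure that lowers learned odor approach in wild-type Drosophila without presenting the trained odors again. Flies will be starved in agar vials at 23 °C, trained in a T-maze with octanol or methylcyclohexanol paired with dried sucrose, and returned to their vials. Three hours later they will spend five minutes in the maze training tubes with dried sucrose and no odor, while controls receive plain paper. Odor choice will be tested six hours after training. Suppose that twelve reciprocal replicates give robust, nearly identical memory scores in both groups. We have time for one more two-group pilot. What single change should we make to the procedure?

Twelve reciprocal replicates with robust, matching scores suggest that training works and that this exposure does little. Odor bias should largely cancel in that design, and more replicates are unlikely to uncover an effect large enough for your sleep experiment. Nothing points to 23 °C as the problem.

The tempting change is longer feeding. A few seconds might go unnoticed, but five minutes is already ample for sucrose to act as a reward. An hour could lower approach simply because fed flies stop expressing sugar memory. Feeding also alters sleep, so that apparent success would undermine your real question.

Timing is another candidate. Sugar given immediately after training would meet a more fragile memory, but could also blend into the training episode and supply energy for consolidation. Given much later, it would crowd the test and bring back the satiety problem. Three hours separates it reasonably from both events, and I see no strong reason to move it.

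That leaves where the sugar is found. The flies are handled as before, enter the same tubes and meet the same sucrose paper. Those tubes could retain a little odor, but even perfectly clean ones recreate most of the training experience. The exposure may therefore serve as a reminder, consistent with sugar being available only in that special setting. Finding it where they have been living without food would be stronger evidence that the learned cues are no longer needed. One could argue that the training setting should best reveal that odor is unnecessary, but that is the version which has just failed.

I would move the five-minute exposure into vials like their home vials, using dried sucrose paper for one group and plain paper for the other, with identical transfers and all timings unchanged. As one precaution, check in spare flies from both groups that sucrose responsiveness is similar at six hours. I think this is the most informative use of your last pilot, although I put its chance of clearly lowering approach at only about even.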